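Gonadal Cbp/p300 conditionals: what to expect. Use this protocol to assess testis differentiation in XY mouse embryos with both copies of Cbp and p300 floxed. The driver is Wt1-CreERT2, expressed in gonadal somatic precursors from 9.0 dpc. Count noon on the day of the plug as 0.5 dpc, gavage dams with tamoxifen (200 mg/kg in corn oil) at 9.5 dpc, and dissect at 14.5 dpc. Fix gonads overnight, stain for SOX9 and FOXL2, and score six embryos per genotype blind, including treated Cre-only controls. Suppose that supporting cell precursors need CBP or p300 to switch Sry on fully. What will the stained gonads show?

Tamoxifen sends CreERT2 into the nucleus within hours, and most recombination follows within about a day. Sry switches on near 10.5 dpc and peaks near 11.5 dpc. It must reach a threshold in this brief window to establish SOX9, or supporting cells adopt the FOXL2-positive ovarian fate.

Undeleted alleles or leftover protein could hide the requirement only if most precursors kept near-normal activity through that window. This is unlikely, because the dose is high, and two days of turnover and rapid division deplete existing protein before the peak. Even a partial reduction or delay in Sry can change cell fate, so escaping cells should mainly affect how complete the reversal is.

Expect partial to extensive XY sex reversal. Mutant gonads will contain many FOXL2-positive cells, far fewer SOX9-positive cells and few or disorganised cords. Where ovotestes form, residual SOX9 will tend to lie centrally, with FOXL2 at the poles. Treated XY Cre-only controls will show SOX9-positive cords throughout and essentially no FOXL2.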